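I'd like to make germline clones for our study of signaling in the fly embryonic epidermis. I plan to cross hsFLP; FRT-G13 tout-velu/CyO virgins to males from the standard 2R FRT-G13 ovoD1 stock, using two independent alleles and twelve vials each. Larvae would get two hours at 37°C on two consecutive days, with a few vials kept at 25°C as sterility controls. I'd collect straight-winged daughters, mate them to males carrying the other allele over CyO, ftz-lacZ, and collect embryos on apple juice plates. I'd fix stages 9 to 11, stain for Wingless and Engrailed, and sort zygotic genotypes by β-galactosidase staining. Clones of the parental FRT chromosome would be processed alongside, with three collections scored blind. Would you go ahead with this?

The cross supplies what the clones need. Tout-velu lies on 2R distal to FRT-G13, both homologs carry the same FRT, and every daughter inherits hsFLP from a homozygous mother. Straight wings select the mutant chromosome over ovoD1, and two larval heat shocks across twelve vials should give enough laying females. Eggs from nonrecombinant germlines would be misleading because they carry maternal product, but your unshocked vials would reveal a stock that had lost its sterility.

Seeing the phenotype also requires mutant germlines to make eggs and the embryos to lack zygotic product. Heparan sulfate synthesis in the germline should be dispensable for making an egg, and the parental FRT clones would distinguish poor induction from a problem with the mutant chromosomes. Half the embryos will receive the paternal balancer and may be rescued, but ftz-lacZ is readily detected at stages 9 to 11, so they can be separated. A roughly even split of stained and unstained embryos will confirm that the sorting works.

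An unrelated mutation on 2R would become homozygous in the germline too, but it is unlikely to be shared by two independent alleles unless it came from the parental chromosome, which you are testing. Crossing to the other allele also covers zygotic effects of such mutations. Your stages span the period when Wingless and Engrailed depend on signaling between neighboring cells, so I would expect fading stripes, probably clearer at stages 10 and 11 than at 9. Blind scoring of three collections protects against reading too much into variable staining.

Yes, I would go ahead exactly as you have planned.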